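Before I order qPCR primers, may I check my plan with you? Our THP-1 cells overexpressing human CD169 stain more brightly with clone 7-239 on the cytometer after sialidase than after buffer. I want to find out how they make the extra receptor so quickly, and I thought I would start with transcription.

There may be no extra receptor. A cell's own sialic acids can hide CD169 from 7-239 despite its nanomolar binding, so stripping them raises staining. Before ordering primers, stain both groups with 7-239 and, in separate tubes, 7D2. That clone also blocks ligand binding but is far less sensitive to masking. Calculate each clone's sialidase-to-buffer ratio from background-subtracted medians. A reproducible rise largely confined to 7-239 indicates improved access. If both climb substantially, check abundance by surface biotinylation and immunoblotting. Evidence across cell types is lacking, so measure the shift in yours.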